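**When an exchange looks incomplete**

Many processes work best at an intermediate setting, and give less when driven beyond it. Consider grinding frozen root in a mill with a magnetically driven impactor. The highest rate can leave coarser powder than a middling one, possibly because the field reverses before each stroke finishes. Longer grinding doesn't make up the loss. In general, a poor result can mean too much drive as easily as too little.

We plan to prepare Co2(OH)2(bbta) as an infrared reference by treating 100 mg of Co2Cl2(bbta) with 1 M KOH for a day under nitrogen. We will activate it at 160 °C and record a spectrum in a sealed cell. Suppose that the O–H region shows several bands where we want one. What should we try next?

It is tempting to blame partial exchange and use stronger KOH for longer, much as a miller would raise the rate and add cycles. Yet the base may already be too aggressive. KOH can generate significant Co(OH)2, probably by detaching cobalt from the linker, and that solid has O–H groups of its own. Escalating could spoil the reference further. The mill shares only the pattern, and the fix here is a change of reagent: 1 M ammonia holds about 4 mM hydroxide and replenishes it as it is used.

1. Check the suspect batch for Co(OH)2 by diffraction, since not every lab sees it, and measure residual chlorine.
2. Give fresh, desolvated chloride three 24-hour room-temperature soaks in 1 M aqueous ammonia, using 100 mL of new solution per 100 mg each time.
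3. Wash in water for three days, changing it daily, and rinse with methanol.
4. Activate under vacuum at 160 °C for 12 hours, and look for a single stretch near 3648 cm⁻¹.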